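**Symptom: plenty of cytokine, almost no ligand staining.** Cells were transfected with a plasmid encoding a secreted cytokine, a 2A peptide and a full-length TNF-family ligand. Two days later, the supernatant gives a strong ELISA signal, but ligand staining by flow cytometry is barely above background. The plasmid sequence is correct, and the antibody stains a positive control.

Check the gene order. A type II membrane protein encoded after a secreted protein can lose nearly all surface display while secretion continues. Rebuild as ligand, 2A, cytokine. Keep the ligand's signal anchor, remove its stop codon and add no signal peptide to it. The cytokine keeps its own signal peptide. Accept the 2A remnant on the ligand's extracellular end, since the downstream position can cost far more. Support comes only from 4-1BBL with IL-12, so confirm the fix by repeating both assays on both orders alongside separate plasmids.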